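Spinning culture fluid through a sucrose cushion separates HIV particles from loose viral protein. After a drug blocks that protein's attachment to membranes, the pellet can be nearly empty although total protein in the fluid has risen, probably through soluble release. In general, an assay that merges two forms cannot say which one a treatment changed.

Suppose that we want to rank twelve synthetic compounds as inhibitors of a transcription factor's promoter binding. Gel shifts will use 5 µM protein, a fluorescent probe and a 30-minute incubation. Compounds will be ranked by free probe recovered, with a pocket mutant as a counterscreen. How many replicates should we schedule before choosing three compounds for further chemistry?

Before counting replicates, notice that this score also merges forms, so the desired one will be overestimated if others are present.

| Virus assay | Compound ranking |
|---|---|
| Total viral protein | All probe that is not free |
| Particles | Soluble promoter complex |
| Loose protein | Precipitated probe |

Here treatment may shrink the unwanted pool instead of enlarging it. A good solubilizer could then outrank a real inhibitor, however many replicates you ran. The spin also works differently, since you need the supernatant.

Ligands can free probe by preventing nonspecific precipitation while leaving affinity nearly unchanged. Such compounds pass the counterscreen, because they too must bind the pocket.

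Schedule a pilot first, measuring complex, free probe, smear, wells and missing signal relative to a DNA-only lane. Shortlist compounds that reduce the discrete complex. Spend your replicates on full titrations in cleared solution, starting with three independent series each for vehicle, saturating compound and a nonbinding analogue. Choose compounds whose Kd increase clearly exceeds both the scatter and the analogue's effect.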